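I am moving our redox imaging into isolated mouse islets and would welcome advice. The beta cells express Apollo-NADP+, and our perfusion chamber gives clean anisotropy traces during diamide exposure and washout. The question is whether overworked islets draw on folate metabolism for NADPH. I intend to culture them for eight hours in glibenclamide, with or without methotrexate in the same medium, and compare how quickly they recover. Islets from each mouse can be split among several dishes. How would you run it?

A quick run of that design could tell you folate is irrelevant even if the islets use it. Stress seems to enlarge the NADP+ pool and recruit folate cycling to reduce it. Hours of methotrexate can also inhibit NAD kinase, so the extra NADP+ you hoped to see left oxidised may never be made. Shortening the stress will not help, since the adaptation needs time.

1. Pilot the doses and timing. Eight hours of 20 µM glibenclamide is the zebrafish starting point, and it needs re-establishing in mouse islets. Use the pilot to size the experiment too.
2. Keep the full stress period, and add 50 µM methotrexate or vehicle only for the last hour. Stagger the dishes to hold both intervals.
3. From each mouse, also prepare unstressed islets with and without methotrexate, your original co-treatment, and stressed islets given 200 µM UK5099 for the last hour. Blocking pyruvate cycling this way should slow recovery.
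4. Image five minutes of baseline, five of 10 mM diamide and ten of washout. Confirm that the drop levels off and unstressed islets recover in about five minutes.
5. Fit each phase separately without forcing a return to baseline. Calculate the plateau shift as r(20 min) − r(5 min), where r is anisotropy, and the half-time from each islet's own recovery.
6. Compare absolute baselines and the depth and speed of the drop. Check that an unresponsive sensor variant stays flat.

Look for a lower plateau after late methotrexate in stressed islets, which disappears with co-treatment. The half-time may not move, so speed alone could miss the effect.

This reasoning rests on inhibitors and sensor responses. Confirm a positive finding with LY345899, another folate pathway inhibitor, and measure NADP pools before attributing anything to NAD kinase.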